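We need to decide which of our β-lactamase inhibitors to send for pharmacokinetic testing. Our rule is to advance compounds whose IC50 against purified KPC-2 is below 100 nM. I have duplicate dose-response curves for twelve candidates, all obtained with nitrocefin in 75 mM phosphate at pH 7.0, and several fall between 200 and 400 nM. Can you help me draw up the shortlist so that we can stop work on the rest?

Do not drop those near misses yet. Your 75 mM phosphate is about ten times its Ki as a competitive inhibitor of KPC-2, roughly 7 mM, and can raise IC50 values severalfold. Some could therefore pass your cutoff. Retest all twelve in 10 mM HEPES plus 150 mM NaCl, with matching preincubation times and the same ratio of substrate to its remeasured Km. The shift is unproven for your compounds, so check it by titrating a few at 10 to 100 mM phosphate, balancing ionic strength with NaCl. Build the shortlist from the HEPES values.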